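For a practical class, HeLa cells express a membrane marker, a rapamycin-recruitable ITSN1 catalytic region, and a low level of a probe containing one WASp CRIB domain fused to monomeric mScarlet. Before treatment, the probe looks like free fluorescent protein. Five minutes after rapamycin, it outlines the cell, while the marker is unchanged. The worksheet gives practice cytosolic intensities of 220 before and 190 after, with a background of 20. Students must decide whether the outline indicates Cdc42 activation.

**1. Is there a reason to distrust the starting image?**

No. A misleading baseline is a concern when two WASp CRIB domains are joined directly, because that arrangement occupies the plasma membrane before stimulation, even with a weak promoter. This probe has one domain on a monomeric tag, so there is no repetition to add avidity. Its resemblance to free fluorescent protein agrees with that. The ordinary comparison of images before and after treatment is appropriate, and nothing needs rebuilding.

**2. How is the response measured?**

First, choose a cytosolic region away from the nucleus and cell edge, and measure it at both times with identical acquisition settings.

Second, subtract the background, measured in an area without cells. The practice values become 200 before and 170 after.

Third, calculate depletion as 100 × (1 − after/before). Here, 100 × (1 − 170/200) equals 15%. That is about what a single WASp CRIB should give, so it is normal for most fluorescence to stay in the cytosol.

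Fourth, use the marker to locate the membrane, and divide the probe's background-corrected intensity there by its cytosolic intensity at each time. The ratio should rise, as the new outline suggests. Uniform bleaching would dim both compartments without raising it.

Fifth, inspect the marker for retraction or thickening that could brighten the edge. It is unchanged here, so altered shape does not explain the outline.

**3. What should the students conclude?**

They should accept the straightforward reading. ITSN1 activated endogenous Cdc42, which drew some probe from the cytosol to the membrane. The routine specificity control is to recruit Rac and Rho activators instead, expecting no relocation. Binding can be examined further with constitutively active GTPases anchored in the nucleus, or on mitochondria if a probe is excluded from the nucleus. Their report should not claim that this probe distinguishes Cdc42 from its closest relatives.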